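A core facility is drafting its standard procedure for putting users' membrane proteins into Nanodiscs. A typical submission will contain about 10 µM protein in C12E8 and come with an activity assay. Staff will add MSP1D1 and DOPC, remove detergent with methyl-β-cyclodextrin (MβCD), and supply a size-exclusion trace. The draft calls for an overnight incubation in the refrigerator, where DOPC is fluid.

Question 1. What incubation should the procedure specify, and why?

Specify 10–15 minutes at 30 °C as the default, with a check that the protein stays active. The draft relies on lipid fluidity, which is not enough. When MβCD strips C12E8 from this scaffold and lipid, cooler conditions produce fewer empty discs of less even size. Warm DOPC assembly reaches its plateau in about 10 minutes, and prolonged incubation at 20 °C offers no improvement on it. Although 40 °C looks slightly more effective, 30 °C is a precaution against denaturation.

Question 2. What steps should staff follow?

First, total the C12E8, counting what comes with the lipid and what is retained when the protein is concentrated. Multiply percent (w/v) by 18.6 to obtain mM.

Next, add about 8 MSP1D1 per protein near 0.2% detergent, or up to 16 at 0.5–1%, and 33–65 lipids per protein. A suitable buffer is 20 mM MES/Tris pH 6.5, 50 mM NaCl and 5 mM MgCl₂, without glycerol.

Give the mixture 5 minutes at 30 °C, then add equimolar MβCD relative to detergent from a 100 mM stock, mixing straight away. Maintain that temperature for 10 minutes for a 100 µl reaction or 15 minutes for 1 ml.

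Finally, centrifuge for 20 minutes at 100,000 × g and perform detergent-free size exclusion, both at 4 °C.

Question 3. How should staff decide whether a new protein needs a different temperature?

The cold penalty is established only for empty discs, so they should let the sample decide. They assemble three 100 µl aliquots for 10 minutes, one each at 4, 20 and 30 °C. They compare the 280 nm peaks and measure resolubilised activity against the submitted protein. Poor results throughout call for rechecking detergent, scaffold and lipid amounts. If a cooler aliquot does equally well, or heat reduces activity, they adopt the coolest adequate setting. In other cases, including when testing is impossible, they assemble at 30 °C.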